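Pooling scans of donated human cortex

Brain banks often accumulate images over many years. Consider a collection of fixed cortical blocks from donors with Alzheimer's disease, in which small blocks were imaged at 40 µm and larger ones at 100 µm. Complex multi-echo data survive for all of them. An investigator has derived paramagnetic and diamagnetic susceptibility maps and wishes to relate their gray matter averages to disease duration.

A regional average of a fitted component need not survive a change in voxel size. Nor must opposing components fade together. When DECOMPOSE-QSM is applied to fixed cortex from amyloid-model mice, coarser sampling increases paramagnetic susceptibility (PCS) and decreases diamagnetic magnitude (|DCS|). The likely reason is that small diamagnetic plaques and their fields are poorly resolved. The result resembles added iron. This behavior rests on narrow evidence and must be retested in human tissue, particularly where iron dominates the plaques.

To do so, denoise the finest complex data and keep only the central k-space. At a fixed field of view, the fraction retained along each axis is the original voxel width divided by the target width, or 0.4 for 100 µm. Prepare 60 and 80 µm versions as well. Unwrap, remove background fields, invert each echo and decompose every version afresh, with kernels constant in millimeters. Binning completed maps cannot reveal reconstruction bias.

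Chart PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) by resolution in identical gray matter regions, avoiding vessels and artifacts. Report these curves, and pool donors only at 100 µm.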